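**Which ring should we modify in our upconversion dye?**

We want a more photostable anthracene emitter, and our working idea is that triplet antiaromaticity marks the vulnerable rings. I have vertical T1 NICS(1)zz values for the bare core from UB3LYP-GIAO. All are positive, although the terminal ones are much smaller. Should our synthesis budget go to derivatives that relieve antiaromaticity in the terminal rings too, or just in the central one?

**Best answer**

The terminal rings probably have little antiaromaticity to relieve. For small acenes in T1, UB3LYP tends to overshoot full π-space CASSCF by about 10–30 ppm, so a reading around +10 can belong to a nonaromatic ring. Finding ⟨S²⟩ near 2 won't protect you from this.

Before ordering reagents, recompute the core with state-optimized CASSCF(14,14)-GIAO/6-311G(d) in Dalton at the ground-state geometry. Confirm T1 from its symmetry and leading configurations, then take −σzz at 1 Å above each ring center, using only the orbital contribution. Anything within a few ppm of zero is nonaromatic.

For derivatives too large for that, pair UB3LYP with UHF-GIAO at the same geometry and basis, since UHF generally misses in the opposite direction. Make a ring a target only if both call it antiaromatic. Modest values of opposite sign mean it is probably nonaromatic, though the pair is not a strict bound.

Don't just subtract an offset. The bias varies, and the evidence comes from very few parent acenes. On your hypothesis, the central ring deserves the budget.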